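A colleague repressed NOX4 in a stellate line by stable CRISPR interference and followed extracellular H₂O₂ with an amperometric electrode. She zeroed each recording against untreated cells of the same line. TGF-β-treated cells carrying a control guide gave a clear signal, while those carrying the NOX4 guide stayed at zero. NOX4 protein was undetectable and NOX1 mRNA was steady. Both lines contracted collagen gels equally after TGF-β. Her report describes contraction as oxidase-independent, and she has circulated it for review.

The report mistakes a missing increase for missing peroxide. Zeroing each line against itself discards its resting output. Cells deprived of NOX4 can stop responding to TGF-β with extra H₂O₂ yet produce more at baseline. NOX1 can supply it without any change in expression, accompanied by a rise in the shared subunit p22phox. The remaining oxidase could be supporting nearly all of the induced contraction.

The decisive repair is to repeat the recordings against cell-free buffer, with the electrode calibrated using H₂O₂ standards. She should measure both lines with and without TGF-β and calculate rate = H₂O₂ / (mg protein × hours). Seen side by side, two low rates in the repressed line indicate depletion, and two high rates point to a second source.

Next she should survey the remaining NOX and DUOX isoforms along with CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, verifying changes by immunoblot. Any detectable isoform remains a suspect.

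She can then expose the repressed line to diphenyleneiodonium, beginning near 2.5 µM, and read peroxide at 24 hours and activation markers and contraction at 48 hours. Because it also blocks other flavoproteins, she needs a viability check and genetic confirmation.

That confirmation is siRNA against the suspect in the repressed line, which must reduce both peroxide and the TGF-β response. Transient silencing comes first because cells permanently lacking both NOX4 and NOX1 can be difficult to establish. Finally, she should knock down each isoform alone and both together in the parental line and another line, to exclude adaptation to long-term repression.

This compensation is not found consistently, so her cells need these checks, and a causal role for p22phox remains unproven. Agreement across the tests would justify reporting redundancy. Until then, she can state only that NOX4 repression was insufficient to prevent contraction.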